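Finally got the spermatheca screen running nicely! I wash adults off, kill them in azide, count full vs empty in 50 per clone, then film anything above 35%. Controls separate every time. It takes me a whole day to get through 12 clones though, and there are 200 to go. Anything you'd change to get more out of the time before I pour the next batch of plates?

The main thing I'd change is to stop counting low scorers early. Score 20, move on if three or fewer are full, and finish the 50 otherwise. That misses only about 4% of clones sitting right at 35%, and almost no strong hits. Try the rule against your existing counts first, since it saves most when negatives run around 10% or lower.

Unless you only want strong trapping, spend some saved time filming low scorers, starting with paralogs and pathway partners of hits. A knockdown can count as normal yet fail transit when immobilized, possibly because crawling helps expel embryos. How often is unknown. Film five animals each alongside controls, ten or more if anything looks abnormal, and label unfilmed clones unresolved.

Next, time one batch to see where the day goes. If it's washing and mounting, pour 12- or 24-well plates with the same recipe, transfer with a multichannel and put several pads on each slide. Small wells dry and starve sooner, so test your controls in that format before pouring the lot. If it's counting, photograph each pad at low power and score later. Either way, add azide to only a few clones at a time so they all wait about equally long.

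If filming shares the day, move it to separate sessions and recount high scorers before filming them. Stagger your synchronized worms so that afternoon samples aren't much older than morning ones, and keep both controls in every batch.

Reaching 20 to 24 clones a day would cut the remaining 17 days of counting to nine or ten. Pour about three weeks' worth, with 20% extra for repeats, and keep them at 4°C.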